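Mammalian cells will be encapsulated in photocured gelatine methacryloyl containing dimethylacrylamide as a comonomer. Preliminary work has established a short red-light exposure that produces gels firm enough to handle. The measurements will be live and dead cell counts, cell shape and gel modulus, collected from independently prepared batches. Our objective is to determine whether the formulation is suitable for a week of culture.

Suitability will be judged on gels kept cold until the monomer has been washed out. Brief curing can leave most dimethylacrylamide unreacted, and its toxicity depends strongly on temperature. Fast handling followed by warm washing could thus make a usable material appear unsuitable.

Eligible batches will contain at most about 2% dimethylacrylamide and use freshly harvested cells. They will be cured at 4 °C, washed at 4 °C once or twice for ten minutes with about 3 mL per 50 µL gel, and placed in fresh medium before reaching 37 °C. A cell-free gel must remain intact for an hour at 37 °C to exclude mere cold setting.

Viability, calculated as live cells divided by total cells, will be summarised by batch on days 0, 1 and 7. Day one captures delayed death. A moderate decline is acceptable if recovery and spreading follow.

Evidence across cell types is lacking, so we will include cold-tolerance and room-temperature controls. Because prior chilling can raise the modulus, its duration will be fixed and the modulus measured under both curing conditions.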